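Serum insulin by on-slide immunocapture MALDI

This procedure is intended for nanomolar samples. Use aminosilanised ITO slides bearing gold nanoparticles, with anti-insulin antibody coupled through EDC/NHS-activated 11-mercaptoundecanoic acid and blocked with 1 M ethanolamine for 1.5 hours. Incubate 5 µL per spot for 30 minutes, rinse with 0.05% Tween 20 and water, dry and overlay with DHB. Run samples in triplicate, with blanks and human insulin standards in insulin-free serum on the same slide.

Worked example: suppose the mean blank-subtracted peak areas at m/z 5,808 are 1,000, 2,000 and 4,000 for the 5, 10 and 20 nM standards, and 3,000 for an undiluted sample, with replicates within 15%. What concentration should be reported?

Report 15 nM insulin. The standards are linear at 200 area units per nM, so 3,000 divided by 200 gives 15 nM. This lies within the calibrated range, replicate agreement is acceptable, and no dilution factor applies.

Non-specific sticking of serum peptides would alter the result only if something survived the blocking and detergent wash, appeared at insulin's mass and was absent from the blank. Peptides of other masses are resolved separately, and the serum blanks and standards on the same slide account for ordinary background. Any insulin retained non-specifically is retained from the standards too, so it is already included in the calibration.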